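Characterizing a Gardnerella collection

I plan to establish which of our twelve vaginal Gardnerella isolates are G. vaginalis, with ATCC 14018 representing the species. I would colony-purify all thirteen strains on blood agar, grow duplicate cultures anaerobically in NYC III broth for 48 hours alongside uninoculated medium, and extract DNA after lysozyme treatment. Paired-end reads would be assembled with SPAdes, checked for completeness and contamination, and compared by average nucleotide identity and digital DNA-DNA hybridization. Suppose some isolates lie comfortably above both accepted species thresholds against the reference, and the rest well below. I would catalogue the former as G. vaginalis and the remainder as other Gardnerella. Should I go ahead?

My main question is whether these measurements can separate G. vaginalis from its close relatives. Gardnerella species have nearly identical 16S genes, but whole-genome comparison draws on much of a roughly 1.6 Mb chromosome. The usual boundaries are about 95 to 96 percent nucleotide identity and 70 percent digital hybridization. One percentage point of identity represents over ten thousand differences, whereas a decent assembly should contain perhaps tens of base errors. Some relatives lie near the identity boundary, but the outcome you describe has clear margins on both measures.

Could the cultures yield too little DNA? Gardnerella is fastidious and can resist lysis, but anaerobic NYC III and lysozyme are suitable choices. At a rough hundred million cells per millilitre, a few millilitres contain several hundred nanograms, so even modest recovery would support a library. Incomplete lysis of a pure culture lowers yield without changing its sequence. Serum and yeast components could contribute foreign DNA, but this should be minor in a cell pellet and would not align to the reference.

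A mixed isolate would be more troublesome, because several Gardnerella species often share one vaginal sample. Colony purification addresses that, and a substantial surviving mixture should show up as an enlarged, fragmented assembly, duplicated markers or disagreement between cultures. Recombination and variable gene content are also common in this genus, but exchanges at scattered loci are unlikely to move a genome-wide average comfortably across the boundary.

Using one reference is appropriate because ATCC 14018 is the type strain, which anchors the name. Calling the remainder other Gardnerella also avoids implying that they form a single species.

I would go ahead as planned. With the separation you describe, I am confident that the risk of misassigning an isolate is low.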